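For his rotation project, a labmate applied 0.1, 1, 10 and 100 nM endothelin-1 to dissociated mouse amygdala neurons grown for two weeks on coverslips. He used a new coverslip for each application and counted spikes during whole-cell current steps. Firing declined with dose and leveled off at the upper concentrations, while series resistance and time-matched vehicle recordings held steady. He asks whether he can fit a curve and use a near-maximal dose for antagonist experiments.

Most people would fit the concentration-response curve and pick a dose near its plateau, and that is appropriate here. Nanomolar endothelin-1 becomes misleading in acute slices, where surviving vessels constrict at about 1 nM and above, disturbing recordings and making spikes disappear. Slice work therefore stays near 200 pM. His neurons were dissociated and grown on coverslips, so there are no vessels to contract and that ceiling does not apply.

He should express each cell's firing relative to its own baseline at a fixed current step, compare it with vehicle, and fit a sigmoid against log concentration. Four doses constrain a curve poorly, so intermediate concentrations and independent culture preparations will improve the estimate. Ordinary quality checks still hold, including stable resting potential and series resistance within 15% of baseline.

He can then take the lowest near-maximal concentration, even if it is 10 nM or more, and challenge it with ETA and ETB blockers. Each blocker should also be applied alone to reveal any effect on baseline firing. He can go ahead.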